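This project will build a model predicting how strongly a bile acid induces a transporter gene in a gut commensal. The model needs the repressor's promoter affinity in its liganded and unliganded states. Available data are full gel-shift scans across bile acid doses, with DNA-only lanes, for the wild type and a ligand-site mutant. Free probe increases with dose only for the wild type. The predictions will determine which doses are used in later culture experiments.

Affinity parameters will not be fitted to free probe alone. If the bile acid prevents nonspecific precipitation, that fit would convert a solubility change into predicted gene induction. The mutant offers no safeguard, as solubilization and release both depend on ligand binding.

The primary analysis will assign probe to free, discrete complex, well and smear fractions, each relative to total DNA-only signal. The remainder will be recorded as missing. Gains in free probe matched by falling well or missing signal, with stable complex, will be flagged as probable solubilization and checked by centrifugation and an unrelated DNA control.

Model inputs will come from replicated thermophoresis titrations of cleared samples containing vehicle, saturating bile acid or a nonbinding analogue. Substantial loss during clearing will trigger a change of buffer or protein concentration before fitting.

We will calculate R = Kd(bile acid)/Kd(vehicle). A release term will enter the model only if R exceeds 1 by clearly more than replicate uncertainty and the analogue's effect. Otherwise both states will share one Kd, doses will be chosen empirically, and other sites or partner proteins will remain candidate mechanisms.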